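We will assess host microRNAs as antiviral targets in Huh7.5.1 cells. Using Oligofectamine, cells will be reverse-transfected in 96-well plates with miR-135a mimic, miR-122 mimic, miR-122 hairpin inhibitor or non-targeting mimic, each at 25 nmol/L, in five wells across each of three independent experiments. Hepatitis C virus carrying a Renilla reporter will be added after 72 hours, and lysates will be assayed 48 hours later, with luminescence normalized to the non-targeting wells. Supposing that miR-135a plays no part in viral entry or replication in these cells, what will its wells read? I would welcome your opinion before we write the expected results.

The miR-135a wells should read about the same as the non-targeting wells, giving a normalized value near 1.0, or 100%, with ordinary scatter between experiments.

Renilla activity at 48 hours reflects how much virus entered and how well it replicated and spread. If miR-135a has no role in infection, its mimic is effectively a second control duplex, delivered at the same dose, with the same reagent, for the same time.

Because the signal is read per well, it is worth asking whether transfection toxicity could lower it simply by leaving fewer cells. Oligofectamine is relatively mild, 25 nmol/L is a routine dose, and any general burden from the lipid or duplex also falls on the non-targeting wells and divides out. To shift the ratio appreciably, the miR-135a sequence itself would have to cause substantial death or growth arrest. Nothing here suggests that, and small differences in growth tend to narrow as the wells approach confluence over five days. It does not change the prediction.

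The miR-122 treatments will show whether a flat result is informative. Hepatitis C virus depends on miR-122, so the inhibitor should lower luminescence markedly, confirming that delivery worked and that the assay responds. The miR-122 mimic may raise the signal, although perhaps only modestly, since these cells already express that microRNA. For the analysis, average the five wells within each experiment and treat the three experiments as your replicates.

For the expected results, you could write: "If miR-135a plays no part in entry or replication, its mimic will give approximately 100% of control luminescence, whereas miR-122 inhibition will reduce the signal and the miR-122 mimic will maintain or increase it."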